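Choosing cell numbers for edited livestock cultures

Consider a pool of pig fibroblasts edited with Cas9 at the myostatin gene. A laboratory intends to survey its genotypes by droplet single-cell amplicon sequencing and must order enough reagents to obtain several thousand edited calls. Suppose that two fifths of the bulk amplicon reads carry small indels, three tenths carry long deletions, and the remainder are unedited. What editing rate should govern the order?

Total bulk editing may promise too many calls. At a PDCD1 site where long deletions abound, Tapestri reports considerably less editing than bulk in primary human T cells, with fewer deletions over about 40 bp. Extension to pig cells is not established, so measure one pool both ways and compare indel-length histograms normalized to all alleles. The bulk small-indel fraction, here two fifths, serves as an uncalibrated interim figure. If long deletions alone fall short beyond replicate scatter, order from the single-cell rate. If the histograms coincide, order from bulk.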